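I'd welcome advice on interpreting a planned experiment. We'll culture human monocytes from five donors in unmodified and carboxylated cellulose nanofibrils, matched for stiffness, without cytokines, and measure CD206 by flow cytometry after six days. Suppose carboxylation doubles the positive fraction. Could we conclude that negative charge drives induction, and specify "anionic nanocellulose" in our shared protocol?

Your modification changes two things at once: it adds a general property, and it adds one particular chemical group. A single example can't separate those. Crediting the general property is tempting, but other groups that confer it may affect cells much more, or hardly at all.

A doubling would therefore show only that carboxylated gel outperforms unmodified gel. If you credited charge, a colleague could follow your protocol with sulfated fibrils and get almost no benefit, while you would settle for about half the attainable fraction.

Induction depends strongly on which anion is attached. With comparable stiffness and substitution, expect around 25% positive cells on sulfate, 40% on carboxylate and 80% on phosphate, against a baseline near 20%. The donor evidence is modest and the reason is unknown.

Add a phosphorylated arm at about 0.5% solids, and once your supply is verified, name that chemistry in the protocol. Write in the mixing too, so that nobody waters it down: 19 volumes of gel take one of 10× PBS, and 20 volumes of the result take one of concentrated cells.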